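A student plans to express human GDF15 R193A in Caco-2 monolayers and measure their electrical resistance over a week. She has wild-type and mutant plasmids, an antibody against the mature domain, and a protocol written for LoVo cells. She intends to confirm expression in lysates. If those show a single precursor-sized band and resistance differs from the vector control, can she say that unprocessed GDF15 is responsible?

Start with what produces a band. GDF15 is made as a precursor, and furin-like convertases cut it to release the C-terminal mature protein. The mutation travels with the plasmid, but the proteases belong to the host, so the outcome can vary. R193A lowers mature protein and raises precursor in medium from LoVo, SW480 and HCT116. Caco-2 expressing it still yields a mature-sized band. Behavior in LoVo therefore cannot settle her question.

Next consider where each form accumulates. In these lines, lysates hold almost only precursor even with wild type, while mature protein appears mainly outside the cells. Her single lysate band is expected whether the block works or fails. It follows that she must sample medium.

Then consider what the antibody sees. The Caco-2 band might come from cutting at or near the mutated site, from a second motif at residues 209–212, or from the cells' own GDF15. Her antibody cannot separate endogenous from introduced protein, but a C-terminal tag can, because it stays on the construct's mature fragment. Size is little help in locating a cut, as the second motif predicts a product only about 2 kDa smaller.

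These facts dictate the procedure.

1. Express C-terminally tagged wild type and R193A side by side in Caco-2. Wild type shows what processing looks like in this host.

2. Collect both conditioned media and run them on one reducing blot, so that disulfide-linked chains separate.

3. Probe for the tag. Mature-sized protein in both lanes means that the block is incomplete.

4. If so, first try scanning the whole precursor, mature domain included, for two arginines separated by two residues. This cheaply lists candidate sites without showing that Caco-2 uses them.

If wild type is processed and the mutant gives negligible mature protein, she can use it as precursor-only. Otherwise she should attribute any resistance change to a processing-impaired construct and leave the precursor claim out.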